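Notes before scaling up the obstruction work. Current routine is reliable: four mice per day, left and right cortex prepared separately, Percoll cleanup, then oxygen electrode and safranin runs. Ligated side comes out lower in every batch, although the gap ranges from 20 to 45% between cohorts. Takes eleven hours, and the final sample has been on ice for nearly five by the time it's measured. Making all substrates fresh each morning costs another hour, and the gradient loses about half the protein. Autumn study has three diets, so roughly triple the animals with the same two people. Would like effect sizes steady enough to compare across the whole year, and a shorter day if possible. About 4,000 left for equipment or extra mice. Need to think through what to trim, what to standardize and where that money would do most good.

The money goes best on concurrent shams for each diet. The unligated kidney's mitochondria can be impaired too, so a smaller gap could mean a protected left kidney or a worse right one. I'll check whether absolute right-side rates shifted between past cohorts.

Ice time is the likeliest avoidable source of drift. Two staggered pairs of mice, each measured within two hours of isolation, should help, with left and right order alternating.

I can freeze single-use substrate and ADP aliquots, making only pyruvate fresh. I'll also compare Percoll with washed crude mitochondria on four split preps, dropping it only if respiratory control and the gap hold, since ligated tissue carries more contaminants.

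For consistency, I'll fix the surgeon, obstruction duration and harvest time, put all three diets in every cohort, and report each side against sham alongside paired ratios, per protein and per citrate synthase.

Anything left can go toward a second, used electrode chamber so both sides run together. Failing that, three mice daily, one per diet with the sham rotating, shortens the day and balances batches.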